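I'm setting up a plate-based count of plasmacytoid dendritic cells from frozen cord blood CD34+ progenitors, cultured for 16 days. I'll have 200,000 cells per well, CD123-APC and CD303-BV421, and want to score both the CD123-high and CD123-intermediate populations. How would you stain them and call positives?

You are inferring identity from binding, and comparison with a blank makes even indiscriminate binding look selective. A compound can seem to target a protein domain by raising its melting temperature, until a detergent does likewise, probably by sticking weakly.

Your natural blank, a fluorescence-minus-one well, is equally blind to sticking. The intermediate cells can hold antibody without having CD303, probably using the Fc receptor CD64, so you would overcount.

This can persist through a conventional Fc block. Pair human IgG with a commercial blocker such as TruStain FcX, which removes almost all of it while preserving CD123-high staining. Start at 2.5 µL each in 50 µL, titrate the IgG, and leave for 15 minutes at room temperature. Stain without washing, compare with unblocked cells, and score CD123-high cells that keep CD303.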